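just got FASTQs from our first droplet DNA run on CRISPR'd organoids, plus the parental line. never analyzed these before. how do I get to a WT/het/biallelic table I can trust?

Start with the platform's own pipeline, then genotype the cut site per cell, using the parental line to set your error rates. Assuming this is Tapestri, run both samples through Mission Bio's genome editing pipeline with your panel files, matching genome build and guide coordinates. Check that cell counts are plausible and the target amplicon is well covered. For another platform, or calls that look wrong, split reads by cell barcode and use CRISPResso2.

As starting filters, require 20 target reads per cell, count indels overlapping five bases either side of the cut, and accept alleles supported by at least 20% of reads. Call reference only as WT, reference plus an edit as het, and edits only as biallelic. Keep two different edits separate from one apparently homozygous edit, since the latter can reflect dropout or a large deletion. Low-depth cells are no-calls, and three alleles suggest a doublet unless the locus is amplified.

The parental line should be almost entirely WT. Its heterozygous SNPs give you the dropout rate, from how often they appear homozygous. Inspect the commonest edits in IGV, then check that cutoffs of 10 and 30 reads give similar proportions.

Report counts including no-calls, and annotate frameshifts, because biallelic needn't mean knockout. Pooled allele frequencies should match bulk amplicon sequencing within roughly five points. Compare indel lengths too, since short single-cell amplicons can undercount deletions over roughly 40 bp even with intact primer sites, making hets look WT. If those are depleted, search the raw reads for their junctions to separate library loss from calling failure, and treat zygosity there as provisional.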